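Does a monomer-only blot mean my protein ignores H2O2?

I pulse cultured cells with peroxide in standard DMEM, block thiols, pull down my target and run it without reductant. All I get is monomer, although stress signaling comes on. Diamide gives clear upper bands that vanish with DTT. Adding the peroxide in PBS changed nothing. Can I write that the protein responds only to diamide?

Best answer: Not yet. If your DMEM contains 25 mM glucose, the cells may be reducing those bonds too quickly for you to catch them, and a brief stay in PBS does not undo how they were grown. Culture them in 5.6 mM glucose, trying both one night and a few days, then give the pulse in the same medium. Complexes can go from nearly invisible to about diamide strength. Support comes only from overexpressed p53 in one line, so test your target at both glucose levels, with and without peroxide.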